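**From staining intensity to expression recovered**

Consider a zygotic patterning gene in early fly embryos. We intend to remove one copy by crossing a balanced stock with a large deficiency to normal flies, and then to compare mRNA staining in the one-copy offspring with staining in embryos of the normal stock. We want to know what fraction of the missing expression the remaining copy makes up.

Let each control copy yield a signal s, and let a lone copy yield cs. The ratio of mean signals is R = cs/2s, giving a recovered fraction of c − 1 = 2R − 1.

This assumes that copy number is the only relevant difference. Let the choice of cross add d to the ratio, and the apparent recovery grows by 2d. One cross cannot separate c from d.

For snail, R is about 0.25 higher with deficiency mothers than with deficiency fathers. That adds about fifty percentage points of recovery, enough to turn partial into complete, and our gene could behave similarly. If the maternal genotype is responsible, as seems likely, giving both groups the same kind of mother should cancel its contribution.

We therefore cross both ways, mating deficiency fathers to normal-stock mothers. We stain stage-matched offspring with the controls and with genotyped two-copy siblings, which expose changes unrelated to copy loss. Agreement lets us use either ratio. Given disagreement, we report both, start from the paternal value, and verify it with a precise deletion before resting a conclusion on it.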